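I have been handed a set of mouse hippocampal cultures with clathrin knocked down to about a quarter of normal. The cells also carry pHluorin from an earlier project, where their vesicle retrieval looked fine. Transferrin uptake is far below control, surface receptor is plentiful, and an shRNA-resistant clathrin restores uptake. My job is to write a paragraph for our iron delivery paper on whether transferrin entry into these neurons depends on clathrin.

Do I need a deeper knockdown? I would if I were calling vesicle retrieval independent, since it can survive on a quarter of normal clathrin and fail near an eighth, well after transferrin uptake has dropped. Labs differ on that, so I would have to check it against measured protein. But my question concerns transferrin entry itself, which has already fallen and is rescued. I am inferring nothing from the unaffected process. I will express background-subtracted uptake relative to control, show the rescue, and write that entry depends on clathrin.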